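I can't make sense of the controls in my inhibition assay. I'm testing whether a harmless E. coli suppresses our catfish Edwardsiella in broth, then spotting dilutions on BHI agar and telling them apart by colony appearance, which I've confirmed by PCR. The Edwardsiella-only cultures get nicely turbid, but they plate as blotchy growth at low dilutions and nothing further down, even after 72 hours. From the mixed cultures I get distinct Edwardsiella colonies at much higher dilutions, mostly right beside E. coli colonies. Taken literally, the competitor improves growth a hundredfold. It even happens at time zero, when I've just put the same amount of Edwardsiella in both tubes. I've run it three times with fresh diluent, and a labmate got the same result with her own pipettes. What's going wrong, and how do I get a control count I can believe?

Your BHI plates are probably failing to support isolated Edwardsiella cells. E. ictaluri can grow as patches on plain BHI agar, and adding catalase restores separate colonies. The likely cause is peroxide formed during autoclaving or storage in the light. Crowded cells protect each other, giving blotchy growth, while E. coli colonies detoxify the agar around them. Even catalase-positive species can be vulnerable as single cells. The difference at time zero shows that the effect arises on the plate, so it isn't evidence of better growth in broth.

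Cool autoclaved BHI agar to 45 to 50 °C, since heat inactivates the enzyme, and add fresh, filter-sterilised bovine liver catalase to 100 U/mL (40 mg/L of a 2,500 U/mg powder). Pour promptly and store cold and dark.

Strains may differ, so spot one Edwardsiella-only dilution series on your current plates and on these alternatives, in order of likelihood:

1. For peroxide, use the catalase agar, or current plates spread with about 2,000 units each. Rescue by catalase, but not boiled catalase, confirms it. Adding 0.1% sodium pyruvate after autoclaving is cheaper, but check that its counts match catalase agar.
2. For an overheated, overdried or poor batch, use fresh plain BHI from another lot, autoclaved for only 15 minutes. If this works and catalase doesn't, replace the batch.
3. For a nutrient supplied by E. coli, use BHI with 0.5% yeast extract. Rescue here, but not on fresh plain BHI or with catalase, suggests cross-feeding.

Include TSA with 5% sheep blood as a cross-check and fallback, since it supplies both catalase and nutrients. If this is E. ictaluri, incubate at 25 to 30 °C until counts stabilise, checking daily for up to 72 hours, as it grows poorly at 37 °C.

You can believe the counts when spots step down tenfold, colonies grow well away from E. coli, and the pure and mixed cultures agree at time zero, within about twofold. Then repeat the assay with both arms on the same batch of that medium, rechecking colony identification because appearance may change. Spreading 100 µL on whole plates will help if E. coli crowds the spots. If you need selective agar, add catalase there too and check recovery against nonselective catalase agar, since comparing with plain BHI could hide losses.

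Don't use the Edwardsiella counts from the three earlier runs, even the mixed ones, because recovery depended on having an E. coli neighbour.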